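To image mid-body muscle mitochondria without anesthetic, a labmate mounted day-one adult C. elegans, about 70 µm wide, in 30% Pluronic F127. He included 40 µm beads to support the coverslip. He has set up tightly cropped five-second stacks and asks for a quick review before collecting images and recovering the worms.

Switch to 30 µm beads, and press the coverslip onto a single layer of them while the F127 is still cold. This raises compression, 1 − (bead diameter / worm diameter), from 0.43 to 0.57, inside the 0.5–0.6 range where friction holds adults. Expect roughly 120 µm of movement per five seconds without compression, 24 µm with the present beads, and 1–2 µm after the change. Adults tolerate this flattening well for ten minutes. Not every lab gets the same result, so track a mid-body landmark in several worms before fixing the crop.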